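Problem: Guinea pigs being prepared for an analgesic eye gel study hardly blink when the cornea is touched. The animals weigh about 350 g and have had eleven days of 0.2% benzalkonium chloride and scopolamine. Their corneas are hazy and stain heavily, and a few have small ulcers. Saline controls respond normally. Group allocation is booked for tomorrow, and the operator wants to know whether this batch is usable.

Cause: Such readings arise during the first of two phases. Near day 10, the cornea has epithelial defects and edema and barely registers touch, probably because of acute injury. With the same dosing, edema and ulcers mostly subside by day 21, leaving a dry, hypersensitive eye. Allocating tomorrow would mix that reversal with the gel's effect, while discarding the batch could waste a normally developing model.

Remedy: Postpone the baseline to day 21 and keep inducing.

1. Have the veterinarian examine the ulcers now, and apply the agreed monitoring and humane endpoints. Individual ulcers can worsen.
2. Retain the saline controls and locate the pre-induction sensitivity readings.
3. Continue 0.2% benzalkonium chloride in each eye three times a day and scopolamine hydrobromide, 0.5 mg subcutaneously, four times a day.
4. On day 21, record spontaneous blinks and eyelid opening first. Then apply the Cochet-Bonnet filament at 60 mm, shortening by 5 mm until at least two of three touches elicit blinking. Longer means more sensitive. Expect about 50 mm in established animals and 25–30 mm in controls.
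5. Randomize when edema and ulcers are largely gone, staining and low tear output remain, and sensitivity is above control levels. If these conditions are unmet, review welfare and retest later.
6. Give gel or vehicle from day 22 through day 35, alongside both inducing agents.

Verification: Vehicle animals should stay hypersensitive and may approach the 60 mm limit, so compare groups on the same days. Credit the gel only if thresholds move toward normal without corneal deterioration, because renewed injury also suppresses blinking.

Limits: Support for this schedule is thin, coming from male albino animals in a single laboratory, and the crossover day is unknown. Serial slit-lamp and filament checks will show when your own animals are ready.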